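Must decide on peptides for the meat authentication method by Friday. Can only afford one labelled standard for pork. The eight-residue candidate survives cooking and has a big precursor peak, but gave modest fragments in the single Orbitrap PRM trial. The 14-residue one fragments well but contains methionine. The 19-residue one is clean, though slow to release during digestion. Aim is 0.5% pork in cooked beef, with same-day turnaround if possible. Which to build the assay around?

Build it around the eight-residue peptide, provided it is pork-specific. Cooking stability is hard to fix, whereas modest fragments from a big precursor often just mean the wrong collision energy, probably too much for a short, easily cleaved peptide.

Before Friday, make two checks:

- Run pork digest from the lowest collision energy upward in steps of two, choosing the strongest signal from three or four specific y ions. On a Q Exactive Plus, 2+ Arg-terminated peptides near m/z 400 to 460 usually prefer direct CE (not NCE) of 10 to 12, so the minimum may win. Other Orbitraps and Lys peptides may differ.
- Use that setting on cooked 0.5% pork and pure beef after a two-hour digest. Look for signal-to-noise above ten, matching ion ratios and a clean blank.

If it fails, choose the 14-mer and monitor its oxidised form, since the standard won't correct for oxidation during cooking. Otherwise, keep that one as unlabelled confirmation. The 19-mer only makes sense with overnight digestion.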